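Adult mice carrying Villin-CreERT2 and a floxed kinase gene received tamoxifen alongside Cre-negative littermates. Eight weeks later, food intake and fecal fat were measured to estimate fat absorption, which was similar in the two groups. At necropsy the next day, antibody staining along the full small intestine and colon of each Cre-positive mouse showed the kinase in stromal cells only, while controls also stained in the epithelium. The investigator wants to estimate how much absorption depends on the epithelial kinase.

Feces record the work of the entire gut. Let e be the fraction of crypts retaining the protein, N the absorption of a normal intestine, and K that of a fully mutant one. If patches simply add together, measured absorption is

M = eN + (1 − e)K.

The observed deficit is therefore

N − M = (1 − e)(N − K).

Any escape shrinks the deficit, and spare capacity in normal patches could erase it. It follows that one should measure e, as positive crypts over crypts scored, and choose a driver that brings it near zero. This is the likely reason that Lsd1 mutants look healthy with the mosaic constitutive Robine driver but have diarrhea and poor weight gain with JAX 021504. The explanation is unproven and findings differ between groups, so check e for each cross.

Here, staining was confined to stroma at the endpoint, so e is effectively zero and M equals K. Subtract the knockout mean from the control mean, attach a confidence interval, and read it directly as the effect of adult deletion.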